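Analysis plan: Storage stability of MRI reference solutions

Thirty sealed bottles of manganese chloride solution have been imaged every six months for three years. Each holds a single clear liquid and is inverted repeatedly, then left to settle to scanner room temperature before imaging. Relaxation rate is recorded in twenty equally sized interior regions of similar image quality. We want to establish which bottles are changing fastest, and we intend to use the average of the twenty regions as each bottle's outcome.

Use the whole-bottle average as intended, and fit one slope to each bottle. Averaging fails to deliver its expected gain in reliability when the regions have true rates of their own. That happens in the aging cortex, where pooling regions discards real between-person variation in thinning at about the same rate as it discards error.

Here, each bottle holds one liquid that is mixed before every scan. All twenty regions therefore sample the same solution and share one true rate of change. Their average retains the full variance in true slopes between bottles while reducing local image noise, so it should outperform a typical single region. There is no need to rank the regions against it.

At each visit, we will average the twenty readings. We will regress those averages on time in years, express each slope as a percentage of the bottle's fitted starting value, and report the bottles in order with confidence intervals. Errors affecting an entire scan will remain after averaging, so the intervals will be based on scatter between visits.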